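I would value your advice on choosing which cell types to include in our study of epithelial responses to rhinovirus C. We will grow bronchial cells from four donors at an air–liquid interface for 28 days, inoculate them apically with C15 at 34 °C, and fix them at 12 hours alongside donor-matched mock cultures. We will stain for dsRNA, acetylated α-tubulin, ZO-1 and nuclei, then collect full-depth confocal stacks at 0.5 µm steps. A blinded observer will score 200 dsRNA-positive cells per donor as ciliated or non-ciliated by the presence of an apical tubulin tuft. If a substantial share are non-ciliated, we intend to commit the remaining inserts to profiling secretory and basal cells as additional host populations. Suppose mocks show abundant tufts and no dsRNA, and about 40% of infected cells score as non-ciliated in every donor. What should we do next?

Clean mocks make it unlikely that the dsRNA signal is background, and their abundant tufts show that the cultures differentiated and the tubulin stain works. Full-depth stacks at 0.5 µm should not miss a tuft several micrometres tall. With ZO-1 outlines and blinded scoring, assigning signal to the wrong cell could explain a few cases, but hardly 40% in all four donors. I would accept that many infected cells have no tuft.

Did they have one when the virus entered? You are identifying them twelve hours later by a structure that infection can destroy. Rhinovirus replication disrupts the cytoskeleton and can cause ciliated cells to lose their cilia, and twelve hours allows roughly a full replication cycle, though results on this cilia loss differ between laboratories. The mocks cannot test this, because their cells never suffer that damage. Moreover, the receptor for rhinovirus C, CDHR3, is concentrated in ciliated cells, while basal cells are poorly exposed to an apical inoculum in an intact epithelium.

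If the virus entered only ciliated cells and stripped the tufts from two in five, you would get exactly your result. It would repeat across donors, and scoring more cells would only make the misleading figure more precise. You would then spend your remaining inserts profiling populations that were mostly bystanders. Immature ciliated cells that have not yet grown tufts could add to the same error.

The explanations do predict different things inside the cell. A recently deciliated cell should generally retain many basal bodies, whereas a secretory or basal cell has only a pair of centrioles. The ciliated-lineage factor FOXJ1 would help too, but injury can lower it, so its absence would be weak evidence.

I think cilia loss is the likelier explanation, though I cannot say it accounts for every cell. Hold the remaining inserts, and first restain spare fixed material, or use one infected and mock pair per donor, for dsRNA, tubulin, a basal body marker, and secretory and basal markers. Broaden the study only if tuftless infected cells lack basal body clusters and positively show another identity.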